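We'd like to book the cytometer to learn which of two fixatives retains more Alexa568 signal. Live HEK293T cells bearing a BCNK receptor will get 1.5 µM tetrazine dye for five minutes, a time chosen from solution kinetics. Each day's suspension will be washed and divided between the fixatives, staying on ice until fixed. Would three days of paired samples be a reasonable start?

Receptor uptake is the obvious worry, but the ice limits that. Your timing does borrow a solution rule for cells, which can overpromise, just as test-tube expectations overstate TEV protease cutting beside a folded domain in cells.

Here, labeling can slow after a burst of one or two minutes and reach only about 20%, with little gain from harsher conditions. Labs' results vary, so anyone counting receptors should check against a brightness-calibrated reference.

That error needs the labeled fraction to enter the answer. You divide the cells after labeling, so both fixatives receive the same fraction and it cancels. Book the three days, subtract background as usual, and compare the fixatives by their ratio within each day.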